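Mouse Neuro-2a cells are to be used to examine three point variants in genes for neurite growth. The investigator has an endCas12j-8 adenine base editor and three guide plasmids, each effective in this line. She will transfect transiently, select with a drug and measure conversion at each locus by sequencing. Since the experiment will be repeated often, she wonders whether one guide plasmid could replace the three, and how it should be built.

The candidate to try is a plain array, consisting of one U6 promoter and three spacers that each follow a direct repeat. Enzymology makes this look unpromising, because Cas12j proteins process arrays in vitro through the RuvC site that the editor has had inactivated. Nevertheless, in transfected, drug-selected HEK293T cells, endCas12j-8 editors modify three sites from such an array, making it the starting design in that line. With one HDV ribozyme at its end, the array there performs about as well as separate guides. An inactive RuvC site is thus insufficient reason to insert tRNAs or ribozymes between guides.

Performance in other cell types, including Neuro-2a, is not established, so the investigator needs a direct comparison. She should deliver the array to one set of wells and the three single-guide plasmids to another, keeping editor and total guide DNA the same. After selection, she should compare conversion at each target base. Wherever the array is consistently lower, it is sacrificing efficiency.

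Separate guides remain a sound choice for her mouse cells. She should use them for now and let the comparison decide whether to switch.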